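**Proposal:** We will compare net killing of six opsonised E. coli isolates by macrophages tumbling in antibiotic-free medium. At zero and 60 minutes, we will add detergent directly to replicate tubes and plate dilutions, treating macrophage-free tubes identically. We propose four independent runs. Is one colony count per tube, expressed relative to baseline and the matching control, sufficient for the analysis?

**Review:** I paused over the use of lysate counts to infer killing. When only one compartment is sampled, moving out of it is indistinguishable from being destroyed. Gentamicin protection assays suffer from this: bacteria that emerge alive die in the medium, and the macrophages get the credit.

That error requires the emerging bacteria to be killed or discarded before plating. Your tubes contain no antibiotic, and the detergent goes into the entire suspension, so a live bacterium is sampled whichever side of the macrophage membrane it occupies. The counts therefore measure the net outcome that you want. Keep one count per tube, and compare the log ratios across isolates, with each independent run as a replicate.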